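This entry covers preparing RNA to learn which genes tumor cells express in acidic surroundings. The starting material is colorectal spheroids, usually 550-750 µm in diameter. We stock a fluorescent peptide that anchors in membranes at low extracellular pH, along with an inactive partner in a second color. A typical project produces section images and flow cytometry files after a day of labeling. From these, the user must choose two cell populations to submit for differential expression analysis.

The gene list depends on knowing where the labeled cells came from. With long pHLIP labeling, expect the brightest cells to come from the core. Reading brightness as closeness to the medium reverses the ranking, probably because acid-inserted peptide stays put and accumulates even where delivery is slow.

1. Select spheroids of roughly 500 µm or larger with minimal necrosis. Smaller ones may not acidify, and dead tissue can distort labeling.
2. Label them intact for 24 hours with 2 µM pHLIP variant 3. Run K-pHLIP in parallel, because it cannot undergo acid-driven insertion and so reveals adsorption. Shorter incubations and other variants may behave differently.
3. Wash a subset, fix it in 4% paraformaldehyde, and take 5 µm equatorial cryosections. Other planes may bypass the core.
4. Graph background-subtracted intensity in 20 µm depth bins. Look for a moderate outer 50 µm shared with the control, a trough near 50-100 µm, and a much brighter core. Verify this for every line, since the pattern rests on only one.
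5. Mark as acidic the region beyond the trough where only pHLIP rises. To allow for different dyes, calculate S(d) = P(d) − K(d) × P(rim)/K(rim), where P and K are probe and control intensities at depth d. If the core is faint, vary labeling time and spheroid size before continuing, to tell inadequate delivery from inadequate acidity.
6. Label live spheroids with both peptides, dissociate them, and compensate for spectral overlap. Collect pHLIP-positive, control-negative cells, with pHLIP-negative cells as the comparator. Excluding control-positive cells keeps rim RNA out of the acidic sample.
7. Extract RNA from both fractions and compare expression. Enrichment of oxidative phosphorylation and fatty acid metabolism transcripts supports acid exposure indirectly. Attach no numerical pH to either fraction unless you have calibrated it independently.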